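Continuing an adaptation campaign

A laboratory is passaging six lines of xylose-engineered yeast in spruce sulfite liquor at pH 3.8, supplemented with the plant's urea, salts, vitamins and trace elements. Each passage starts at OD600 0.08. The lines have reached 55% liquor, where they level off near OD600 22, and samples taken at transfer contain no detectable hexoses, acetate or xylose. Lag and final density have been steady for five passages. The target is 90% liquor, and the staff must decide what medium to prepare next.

Raise the liquor concentration and keep the same supplements. Lag and density have stopped improving, so a modest increase, perhaps to 65%, will renew selection for tolerance.

Adaptation in a cheap medium goes wrong when poorly fed cultures stop growing before they use xylose, the last substrate in their sequence. Passaging then offers no reward for consuming it, and most lines are better given yeast extract. Here the transfer samples contain no xylose. Every passage already includes the xylose phase, so there is no reason to enrich.

Continue to buffer the medium and to inoculate at OD600 0.08, which keeps cells from withstanding the inhibitors through numbers alone. Transfer as growth levels off, with the usual sugar measurement. Hold each new concentration until performance steadies, then increase it again.

At about 90% liquor, streak out all six lines and test single colonies in that same production medium. Choose those with the least residual xylose and the most biomass, using lag to separate close candidates.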